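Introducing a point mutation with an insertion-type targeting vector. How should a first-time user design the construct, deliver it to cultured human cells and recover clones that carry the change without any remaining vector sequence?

Use two-step "hit and run" targeting. Clone 5 to 8 kb of isogenic homology carrying your mutation, with puromycin resistance and HSV thymidine kinase in the backbone. Put an I-SceI site within the homology, about 1 kb from the mutation, since closer edits are often lost.

Electroporate ten million cells in 0.8 mL with 10 µg of circular donor and 13 µg of plasmid expressing nuclear I-SceI, starting near 250 V and 950 µF, and select after 48 hours. Linearising beforehand can yield fewer resistant and targeted clones, but this may depend on the line, so pilot both with equal total DNA. Screen several thousand clones in pools by PCR across both junctions. Correct insertion duplicates the homology around the backbone.

Confirm the mutation, grow positives without drug for a week or two so the repeats can recombine, then select with ganciclovir. Sequence survivors, since excision can restore wild type, and confirm vector loss by PCR and Southern blot, since silencing also gives resistance.

Targeting is rare in most human lines, so use Cas9 with an oligonucleotide donor if you can.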